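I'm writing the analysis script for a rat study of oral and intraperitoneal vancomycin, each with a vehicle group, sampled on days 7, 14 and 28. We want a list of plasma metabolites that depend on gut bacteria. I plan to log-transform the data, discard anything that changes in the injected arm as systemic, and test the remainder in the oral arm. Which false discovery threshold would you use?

Before choosing a threshold, look at the filter. It lets a treated group define what is irrelevant. Whenever such a group shares the effect you want, true findings are removed with the background. Mouse geneticists encounter this with a line whose supposedly harmless DNA insertion already disables the gene, so that deliberately deleting it appears to do nothing.

Your injected rats could be those already affected controls. The script would discard some of your best candidates, and no later threshold could recover them.

Repeated intraperitoneal vancomycin lowers plasma secondary bile acids and hippuric acid in rats, resembling oral dosing even though clearance is mainly renal. Some probably reaches the gut, possibly in bile. Hippuric acid falls across antibiotics and routes, so it would probably be thrown out, while taurine-conjugated primary bile acids, a more selective sign of gut exposure, might survive.

Remove the filter. Fit treatment and day as fixed effects and animal as a random effect, contrast each arm with its vehicle, and apply your usual threshold. Then cluster the contrast t-values. If the injected arm resembles the oral one and several secondary bile acids fall repeatedly, keep the shared changes as candidates, and check faecal drug, community composition and kidney injury markers before assigning their cause.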